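A geneticist whose mutant cells fail only when warmed naturally assumes that an essential protein has become fragile, and keeps only amino acid substitutions in essential genes. But warmth can also create a need for a normally dispensable protein. The culprit may be a completely broken gene that the search has already excluded.

Someone making fly mutants by excising a transposon likewise expects a deletion that changes a PCR band. Yet a line with a normal band can lack detectable protein, possibly through a small, distant regulatory lesion, and it goes in the bin.

Both have turned a description of the common case into an entrance requirement.

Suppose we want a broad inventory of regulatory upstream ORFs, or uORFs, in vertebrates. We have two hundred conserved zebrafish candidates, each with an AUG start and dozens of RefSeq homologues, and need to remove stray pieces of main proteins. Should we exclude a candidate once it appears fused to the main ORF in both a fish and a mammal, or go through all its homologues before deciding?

The first option lets a single trait close the case. If some true positives carry that trait, they vanish together, and the survivors make the rule look sound. A regulator whose gene also yields fused splice variants would be our broken gene or our normal-looking fly. The inventory would come out short, and would suggest that regulators always stand apart.

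In plants, a real regulatory uORF can be fused in about a quarter of transcripts across distant lineages, so widespread minority fusions don't establish misannotation. For vertebrates that is grounds for suspicion, and the plant cutoff of 0.3 may not transfer. Take the second option. Divide fused transcripts by the total, using at least ten, and score known vertebrate regulators first. Choose a cutoff that keeps them, apply it to the candidates, and send those just beneath it for reporter tests as unresolved cases.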